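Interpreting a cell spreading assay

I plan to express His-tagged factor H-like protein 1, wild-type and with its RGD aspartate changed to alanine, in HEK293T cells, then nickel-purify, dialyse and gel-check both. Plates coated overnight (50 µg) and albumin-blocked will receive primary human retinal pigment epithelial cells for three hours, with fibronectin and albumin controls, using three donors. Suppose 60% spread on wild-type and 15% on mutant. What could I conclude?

Following the protein from cell to plate, the first place the two preparations could diverge is folding. If the substitution wrecked the protein, spreading would fall without implicating RGD itself. However, FHL-1 is a string of seven largely independently folding, disulfide-bonded domains, so one change in the fourth is unlikely to disable the rest. Badly folded molecules also tend to stay in the cell, so comparable secretion and a matching monomer on a non-reducing gel would leave only local distortion as a modest possibility.

Nickel purification could carry over adhesive proteins from the medium, but these should accompany both preparations. Precipitation during dialysis or poor adsorption could leave less mutant on the plate. Yet if you match concentrations after dialysis, 50 µg should saturate an ordinary well, and one substitution is unlikely to alter coating enough to explain a fourfold difference.

Finally, unattached cells may be washed away before counting. If you score only those remaining, that would probably understate the mutant's defect. Fibronectin secreted during the three hours could add some background spreading on either coating, which the albumin wells will help you gauge.

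Provided the difference holds across donors and the controls behave, you could conclude that immobilised FHL-1 supports spreading of these cells, largely through its RGD motif. That points to an RGD-binding integrin, although identifying it would take blocking antibodies. The remaining 15% suggests RGD-independent activity only if it clearly exceeds spreading on albumin.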